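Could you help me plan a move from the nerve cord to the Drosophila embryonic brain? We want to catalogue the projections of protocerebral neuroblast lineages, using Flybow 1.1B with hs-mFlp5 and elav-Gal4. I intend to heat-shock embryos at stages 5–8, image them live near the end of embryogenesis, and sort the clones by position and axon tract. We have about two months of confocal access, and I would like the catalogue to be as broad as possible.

Plan for a second, later-shocked cohort, and run a pilot before committing to the early shock alone. In the ventral nerve cord, your timing yields too few clones from six late-delaminating neuroblasts, roughly a fifth of the lineages, and a stage 11 shock supplies them. Recombination probably occurs after delamination, although a delayed flipase window favouring dividing cells could also explain this. Whether the brain behaves similarly is unsettled, so check for it there.

1. List your target lineages, the features that identify them and, where available, their delamination times.

2. Prepare early, late and unshocked sibling groups from one-hour egg collections.

3. From the end of collection, age the early group for 2.5 hours at 25°C and the late group for 6 hours, to stage 11. Shock each once on sealed plates for 28 minutes in a 37°C water bath.

4. Hold the early group at 14.5°C for 16–18 hours, then at 25°C for 5.5 hours. Give the late group 20 hours at 14.5°C and 2 hours at 25°C. This schedule is serviceable, with no proven advantage over others. Image all three groups live at stages 16–17.

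5. Assign clones by cell body position and projections, using the default GFP for orientation and DiI references where available. Allow for missing cells, since clones from early nerve cord neuroblasts usually lack their first-born progeny with either shock.

6. Tally each target lineage per embryo in each group. If unshocked embryos carry many clones, fix that leak before going further. The tally shows whether timing limits your coverage, but cannot tell you why.

7. If a target stays scarce in both shocked groups, try heating nearer its delamination, which is a reasonable but unproven remedy.

Use the early shock alone if it covers your list. If some targets come mainly from the late group, keep both cohorts for the whole two months.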